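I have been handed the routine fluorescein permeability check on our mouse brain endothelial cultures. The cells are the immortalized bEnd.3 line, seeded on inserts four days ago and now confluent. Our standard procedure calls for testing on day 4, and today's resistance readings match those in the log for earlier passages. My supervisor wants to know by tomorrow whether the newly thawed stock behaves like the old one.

Do I need to wait longer? I would if these were derived from mouse embryonic stem cells, which leak early and need about a week of daily feeding to reach their plateau. But bEnd.3 is an immortalized line, so that schedule does not apply, and day 4 matches our earlier runs.

I will test today. I will divide the receiver accumulation rate by area and donor concentration to get Papp, correct it with 1/Pe = 1/Papp − 1/Pblank, and compare with the old stock. A fairly leaky layer is normal for this line.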